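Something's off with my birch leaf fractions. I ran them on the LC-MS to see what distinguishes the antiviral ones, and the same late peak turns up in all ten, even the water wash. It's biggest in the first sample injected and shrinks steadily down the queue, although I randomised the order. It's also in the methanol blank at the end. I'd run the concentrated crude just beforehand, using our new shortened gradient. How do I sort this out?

This is almost certainly carryover from the crude, since it follows injection order. The shortened gradient probably leaves hydrophobic material on the column.

1. Flush to waste with 95 to 100% acetonitrile for 20 column volumes, then isopropanol at reduced flow if needed.
2. Run the gradient without injecting, then inject fresh methanol. A peak in both implicates the column, so flush longer and replace the guard. A peak only after injection implicates the autosampler, so strengthen the needle wash, then check the needle seat and rotor seal.
3. Restore a high organic hold of at least five column volumes, followed by ten for re-equilibration.
4. Once blanks are clean, rerun the fractions, with diluted crude last.

Exclude that peak from your current comparison, and check other late features against the blank.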